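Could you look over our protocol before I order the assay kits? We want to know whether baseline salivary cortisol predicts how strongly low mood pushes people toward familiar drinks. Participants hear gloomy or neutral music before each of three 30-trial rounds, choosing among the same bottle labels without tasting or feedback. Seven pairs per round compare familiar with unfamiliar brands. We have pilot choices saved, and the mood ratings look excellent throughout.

Move all 21 familiar-versus-unfamiliar pairs into round one, postpone the secondary pairs, and preregister the cortisol-by-mood test on that round. Fresh music can keep lowering ratings while its pull on choices fades. Your current layout may sacrifice a third to half of the very effect you want cortisol to predict, requiring roughly two to three times as many participants and kits.

Those figures are tentative, so plot your pilot's group difference in choices by round before ordering. Keep the even layout only if that difference holds steady, however good the ratings look.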